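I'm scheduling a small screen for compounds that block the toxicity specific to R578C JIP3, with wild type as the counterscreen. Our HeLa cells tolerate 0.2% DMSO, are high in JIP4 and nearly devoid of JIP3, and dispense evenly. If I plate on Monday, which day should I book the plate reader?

Best answer: Before booking, notice that your cells already make a protein whose job overlaps with your transgene's. That can render a normal transgene lethal, probably by doubling up on one activity. With JIP4 around, wild-type JIP3 kills HeLa too, so you may have no variant-specific signal to screen against.

The paralog hides the difference, so allow a day to knock it down, and book Friday. On Tuesday, give 7.5 nM control or JIP4 siRNA. On Wednesday, transfect each set with vector, wild type or R578C at 1 µg/mL. Change the medium on Thursday and read 24 hours later. Spend the first week on those six conditions alone, blotting for depletion and matched expression. Add compounds once R578C is the only construct that still kills after knockdown.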